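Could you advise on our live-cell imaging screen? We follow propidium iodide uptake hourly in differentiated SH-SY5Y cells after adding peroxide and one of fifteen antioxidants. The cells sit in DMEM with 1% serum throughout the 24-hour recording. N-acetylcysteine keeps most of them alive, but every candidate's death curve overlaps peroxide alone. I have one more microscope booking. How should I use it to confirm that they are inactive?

Spend it on a second medium. Your DMEM can mask protection whichever instrument counts the deaths, and N-acetylcysteine cannot warn you because it works there anyway. A day before imaging, move half the wells into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. Titrate peroxide beforehand to match injury, expecting greater sensitivity in Neurobasal. Keep simultaneous dosing, and test the compound-by-medium interaction. Support comes only from carnosic acid in one laboratory, so include it at 5 µM as your own check. Meanwhile, call your candidates negative only under the conditions recorded.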